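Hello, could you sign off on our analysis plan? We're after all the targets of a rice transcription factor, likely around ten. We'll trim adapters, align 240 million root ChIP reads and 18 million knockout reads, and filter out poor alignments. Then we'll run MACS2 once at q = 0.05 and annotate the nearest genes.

Your plan leaves a wide gap in data volume for the program to close. Doing that by calculation can change which signals are detected, compared with starting from matched amounts. Your gap is thirteenfold, and a single run might omit half your targets. This behaviour is unexplained and documented for only one factor in an early version, but it warrants changing the plan.

MACS2's scaling and random subsampling aren't interchangeable. Add five random ChIP subsets of 24 million reads, drawn before deduplication, and call each against the knockout. Keep your original run as a diagnostic, and don't use its list if it's shorter.

Then check for overlooked sites by recalling the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, L being your estimated fragment length. Filter every pair by irreproducible discovery rate, keeping peaks that consistently pass 0.01. Annotate once that list and the default subset calls agree.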